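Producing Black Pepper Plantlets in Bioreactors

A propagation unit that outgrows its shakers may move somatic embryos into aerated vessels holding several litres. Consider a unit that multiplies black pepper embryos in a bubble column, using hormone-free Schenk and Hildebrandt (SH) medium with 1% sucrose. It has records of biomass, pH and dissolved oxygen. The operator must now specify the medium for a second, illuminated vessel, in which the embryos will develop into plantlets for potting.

Each vessel needs its own choice of sugar. Keep sucrose in the first, but drain it from the embryos at transfer. Fill the second with full-strength, hormone-free SH at pH 5.8, containing 30 g/L glucose as the only sugar. Run it at about 25°C with 16 hours of light daily, exchange the medium after 15 days, and harvest at about 30.

Simply tripling the sucrose is tempting, and the vessel will fill with plantlets. However, embryos go on proliferating, tissues become glassier and taproots stay weak. Roughly half of such plantlets may die in soil, despite extra rooting on charcoal medium. Glucose produces stout, branching taproots that allow direct potting with few losses. When roots are poor, therefore, examine the sugar before adjusting aeration. Fructose is no substitute, since it gives thin roots.

This guidance rests on limited shake-flask experience and needs confirming in a bioreactor. Run at least three vessels on each sugar, grade taproot thickness, branching and glassiness, and harden the plants. Adopt the medium with the higher product of conversion fraction and survival fraction.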